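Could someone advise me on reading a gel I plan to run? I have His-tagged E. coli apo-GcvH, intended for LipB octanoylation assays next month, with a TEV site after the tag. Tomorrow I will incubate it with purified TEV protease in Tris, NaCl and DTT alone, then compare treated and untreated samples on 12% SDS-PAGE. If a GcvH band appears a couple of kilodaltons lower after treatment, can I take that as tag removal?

A protease shortens the chain, and the shorter chain travels farther through an SDS gel. Tagged GcvH can also move down without being cut, when an enzyme such as LipB octanoylates it. That needs a transferase and an octanoyl donor, however, and your tube will contain neither. TEV protease is the only enzyme you are adding, so the ordinary interpretation holds. Read the new lower band as GcvH that has lost its tag, and continue the digestion if much protein remains level with the untreated sample.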